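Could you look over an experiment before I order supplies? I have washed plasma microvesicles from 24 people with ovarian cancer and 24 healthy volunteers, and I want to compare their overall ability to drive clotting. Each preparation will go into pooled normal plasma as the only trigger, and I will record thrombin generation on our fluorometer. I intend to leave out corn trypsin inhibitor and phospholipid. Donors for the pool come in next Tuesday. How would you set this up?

Your curves will arise from a weak trigger working against the plasma's tissue factor pathway inhibitor (TFPI). Even with both additives omitted, weak samples will give unfinished, poorly repeatable curves. Block TFPI by incubating the thawed pool, including calibrator plasma, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Start at 100 µg/mL and titrate. On Tuesday, use low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, to keep background down. Tube choice is less well established, so confirm that treated blanks stay flat for 90 minutes while volunteers' curves finish.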